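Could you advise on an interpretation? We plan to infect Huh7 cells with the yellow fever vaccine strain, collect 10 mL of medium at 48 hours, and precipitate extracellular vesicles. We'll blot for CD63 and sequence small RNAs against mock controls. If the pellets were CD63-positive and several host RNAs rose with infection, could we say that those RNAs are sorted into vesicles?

Not yet. You would be placing RNA inside a structure because it turns up with that structure's marker. Wherever a method leaves neighbours unresolved, their contents get assigned to whichever one was labelled. In microscopy, a protein on a clathrin-coated pit can seem to belong to an adjacent pit of another kind, a caveola, until clathrin is labelled too.

Your unlabelled neighbour is the virion. CD63 shows that vesicles are present, but I would expect virions in the same pellet, and any host RNA accompanying them would exaggerate sorting.

West Nile virions are more heat-sensitive than vesicles, and yellow fever is a reasonable but unproven candidate for exploiting that. Add RNase A to clarified medium at 1 U/mL without detergent, heat at 56°C for an hour, spin at 3,000 × g for 15 minutes, and precipitate the supernatant. First compare untreated, heated and fully treated aliquots by plaque assay and RT-PCR, since with West Nile heat alone removes infectivity but leaves RNA traces. Full treatment should make both assays negative while sparing vesicles. If it does, treat infected and mock media alike and see which increases persist.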